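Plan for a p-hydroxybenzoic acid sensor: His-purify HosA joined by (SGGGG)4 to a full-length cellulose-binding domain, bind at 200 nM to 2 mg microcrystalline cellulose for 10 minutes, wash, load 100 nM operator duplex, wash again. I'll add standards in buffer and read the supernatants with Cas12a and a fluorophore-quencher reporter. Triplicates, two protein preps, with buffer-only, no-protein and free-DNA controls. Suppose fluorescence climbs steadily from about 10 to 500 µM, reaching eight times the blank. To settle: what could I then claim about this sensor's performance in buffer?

I'm picturing HosA holding the operator on the cellulose until p-hydroxybenzoic acid frees it to activate Cas12a. My first question is whether DNA could reach the supernatant without that recognition step. Some duplex will dissociate spontaneously, and some fusion protein may shed, but both also happen in the buffer-only blank. With matched incubation times, they explain background and cannot produce a graded eightfold rise. The no-protein control covers DNA carried through on the cellulose itself.

Could the standards act nonspecifically? At most I'm adding 0.5 mM of a weak acid to a buffer that is presumably at 10 mM or more, which should barely change pH or ionic strength. Direct stimulation of Cas12a is also implausible, and the compound doesn't fluoresce at the visible wavelengths of the usual reporters.

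If the controls behave and both preps agree, I can claim a working sensor with a reproducible, concentration-dependent response to p-hydroxybenzoic acid from about 10 to 500 µM in this buffer, reaching eight times the blank at my chosen read time. That supports estimating concentrations in that range against a matched standard curve. I would calculate the detection limit from the blank's scatter and the low-end slope, and call the response linear only where the fit supports it. Selectivity and performance in real samples would need their own measurements, but the buffer result stands.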